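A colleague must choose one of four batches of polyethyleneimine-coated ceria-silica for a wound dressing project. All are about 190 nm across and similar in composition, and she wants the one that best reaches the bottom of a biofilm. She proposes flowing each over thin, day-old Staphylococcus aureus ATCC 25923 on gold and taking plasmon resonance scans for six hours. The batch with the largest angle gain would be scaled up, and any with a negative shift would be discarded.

This rule could discard all four batches, including the best. In these films the angle falls for about eight hours after dosing with cationic, anionic or near-neutral particles, so a negative shift at six hours does not show failed penetration.

The most important change is to use reflectivity at the dip minimum. With cationic particles it climbs while the angle is still dropping, eventually by roughly 0.3. Particles scattering or absorbing light at the base are the likely cause, but film restructuring could also produce the rise. A ranking by penetration therefore needs an imaging calibration first.

1. Record full scans during growth and inject at the plateau. Use 100 μg/mL particles, 37°C and 50 μL/min throughout.
2. Begin with cationic, anionic and particle-free channels run together. Calibrate the particles' fluorescence brightness, since capped amines may take up less amine-reactive dye added after coating.
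3. Fit every dip for angle θ and minimum reflectivity R. Turn off any rescaling that removes depth changes.
4. With t₀ as injection time, calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Subtract the particle-free changes, because growth moves both.
5. Image the calibration films hydrated at 3–4 hours by confocal microscopy, and check whether ΔR tracks the amount at the base.
6. If it does, run the four batches at equal concentration and try the size and speed of ΔR as ranking measures. Otherwise, compare them by calibrated imaging.
7. Continue the batch runs for 24–48 hours. A late angle rise, around 2° above baseline for cationic particles, supports accumulation at the base.

The sensor sees only the lowest 300–400 nm, so a flat trace does not exclude particles higher in the film.

She should drop the six-hour rejection rule and commit to scale-up once she has a ranking backed by imaging.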